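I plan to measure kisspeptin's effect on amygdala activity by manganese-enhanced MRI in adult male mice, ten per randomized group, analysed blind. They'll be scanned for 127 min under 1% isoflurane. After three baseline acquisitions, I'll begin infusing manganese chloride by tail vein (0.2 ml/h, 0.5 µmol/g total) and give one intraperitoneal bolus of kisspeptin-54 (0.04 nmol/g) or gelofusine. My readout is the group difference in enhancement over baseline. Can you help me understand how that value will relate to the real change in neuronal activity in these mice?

Manganese accumulates over time, so a single bolus must act while the tracer is arriving. Your timing allows that. Intraperitoneal peptides begin to be absorbed within minutes, and kisspeptin-54, unlike the rapidly cleared kisspeptin-10, has effects in mice lasting roughly a couple of hours. That spans much of your infusion and scan. Manganese also leaves neurons slowly, so an early difference in uptake persists after the peptide fades. A timing mismatch is unlikely to hide the response.

Your group difference should therefore follow the direction of the net activity change. Manganese enters through voltage-gated calcium channels, so greater enhancement than with gelofusine indicates more cumulative activity, and less enhancement indicates suppression. Expect the curves to separate gradually.

The value is a relative index, because enhancement also includes activity-independent uptake and is limited by manganese delivery to the tissue. A 20% difference in enhancement does not translate to a 20% change in firing. Read it as kisspeptin's effect on amygdala activity, summed across cell types and over the scan, under light anaesthesia.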